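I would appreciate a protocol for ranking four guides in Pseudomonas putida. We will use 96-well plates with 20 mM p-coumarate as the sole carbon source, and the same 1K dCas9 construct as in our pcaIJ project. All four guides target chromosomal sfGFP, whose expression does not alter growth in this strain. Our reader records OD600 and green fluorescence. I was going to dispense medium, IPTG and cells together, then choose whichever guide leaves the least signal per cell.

Dispensing all three together is the right setup. In your pcaIJ project, IPTG should wait until early exponential phase, because that gives more β-ketoadipate from p-coumarate than induction at inoculation. These four guides target a growth-neutral protein. Bright and dim cells multiply alike, so early induction gives poorly repressed cells no edge. And because sfGFP is stable, you need as many divisions under repression as you can get.

1. Grow independent starters without IPTG for each guide, a non-targeting control and a strain lacking sfGFP.
2. Fill the wells with your p-coumarate medium containing 0.25 mM IPTG. Prepare matching wells without IPTG, along with cell-free blanks.
3. Equalize the starter densities and inoculate at least three replicates of each, diluting enough to leave room for seven or eight doublings.
4. Incubate with shaking and record both channels at regular intervals. Choose a fixed gain that will keep the non-targeting control on scale.
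5. Wait for more than six doublings before ranking. This matters most, because inherited sfGFP makes even an excellent guide look mediocre early on. If growth ends too soon, dilute into fresh medium containing IPTG and continue.
6. Subtract the blanks and divide fluorescence by OD600. Then subtract the corresponding value for the strain lacking sfGFP, using readings at similar density.
7. Divide each corrected value by that of the induced non-targeting control to obtain the fraction remaining. Use this control as the denominator because 1K is leaky, and uninduced guide strains may already be partly dimmed.

If the best guides differ by less than the variation among replicates, either will serve. Run the plate with IPTG present from time zero, and keep the guide that leaves the smallest fraction of fluorescence.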